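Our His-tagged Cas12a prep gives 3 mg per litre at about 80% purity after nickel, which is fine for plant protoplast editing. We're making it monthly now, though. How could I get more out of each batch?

I'd put the effort into cell density first. Assuming you're using LB, switching to Terrific Broth often gives two to four times the biomass. Use fresh Rosetta 2(DE3) transformants if the gene isn't optimised for E. coli, and fill baffled flasks to a fifth of their volume. Grow at 37°C to an OD600 of about 1, cool to 18°C, and induce with 0.2 mM IPTG for 16 to 18 hours. Autoinduction medium is a good alternative if you'd prefer less handling.

On the next prep, run equivalent amounts of pellet, cleared lysate, flow-through and wash on a gel. Cas12a in the pellet suggests incomplete lysis or aggregation, so try 5 to 10 mL of buffer per gram and thorough, cold sonication, then a cleavable MBP fusion if it remains insoluble. If it's in the flow-through, add resin and batch bind for an hour, since large proteins bind well below the quoted capacity. If it's in the wash, lower the imidazole.

Keep 500 mM NaCl, 10% glycerol and 1 mM TCEP during purification, and at least 300 mM salt when concentrating, where Cas12a can precipitate. Your purity already works, so skip extra columns.

If you're remaking it because activity fades, storage is the bigger win. Single-use aliquots, snap-frozen and kept at -80°C, should last six months or more.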